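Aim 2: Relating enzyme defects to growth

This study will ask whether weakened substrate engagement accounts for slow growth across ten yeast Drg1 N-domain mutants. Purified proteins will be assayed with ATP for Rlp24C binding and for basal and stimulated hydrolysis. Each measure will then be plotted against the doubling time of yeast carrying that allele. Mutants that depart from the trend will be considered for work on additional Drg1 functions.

Each biochemical predictor will have two versions, because ADP during purification changes Drg1 phenotypes despite ATP in the assay. An apparent nonbinder can bind and respond after ADP purification, and a hidden rise in basal activity can emerge. A single preparation could therefore create both the trend and its outliers.

All eleven proteins will be purified without nucleotide and, separately, with 1 mM ADP in every buffer. Hydrolysis will be measured in triplicate for at least two biological replicates. Binding and release will be recorded by surface plasmon resonance, with 1 mM ATP during preincubation and flow.

Values will be normalized to wild type from the matching condition, since ADP purification reduces its binding signal. Conditions will never be pooled. The paired design does not identify the cellular state, so neither will be designated the true value.

We will present the growth correlation twice, labeled by purification. Mutants that are outliers in only one plot will be reported as preparation-dependent, and those departing from both trends will advance to follow-up.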